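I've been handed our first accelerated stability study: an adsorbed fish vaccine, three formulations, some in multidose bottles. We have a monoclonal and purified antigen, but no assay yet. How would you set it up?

I would build the assay before starting the clock. With one monoclonal, try a competitive ELISA: incubate dilutions of whole vaccine with antibody, spin out the adjuvant, and measure free antibody on antigen-coated plates. Start with a 1 to 2 µg/mL coating and titrate both reagents. This avoids desorption, which often becomes less complete with age.

Check that heat-damaged vaccine loses signal and that each placebo does not interfere. If the monoclonal cannot detect damage, you need another antibody. If the adjuvant interferes, try phosphate or citrate desorption and verify recovery. Any thimerosal in the multidose bottles reaches the plate and may lower the maximum signal and change the slope, so compare unstressed curves with and without preservative before sharing a standard.

Store the final containers at 2 to 8, 25 and 37 °C, sampling at 0, 1, 2, 4, 8 and 12 weeks, and continue the refrigerated arm through the intended shelf life. Use three unopened containers per point, plus spares. Run all formulations together, reading each against its own refrigerated control, preservative included. Those controls can decay too, so track them with frozen aliquots of purified antigen, but never freeze the adsorbed vaccine.

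Also measure unbound antigen, pH, appearance and ease of resuspension. For multidose bottles, add preservative content and efficacy, inverted storage, and an in-use test covering a vaccination day.

Agree on acceptance limits beforehand. Accelerated results will rank the formulations, but shelf life needs real-time data and a link to potency in fish.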